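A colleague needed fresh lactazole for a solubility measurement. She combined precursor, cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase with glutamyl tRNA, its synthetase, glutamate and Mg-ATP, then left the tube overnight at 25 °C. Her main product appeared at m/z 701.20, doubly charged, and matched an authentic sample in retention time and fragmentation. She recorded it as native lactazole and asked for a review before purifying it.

Her assignment is sound. The main product shifts by a water when this pathway is run in stages. Completing dehydration before supplying the pyridine synthase converts all five free serines and leaves the product 18 Da light. Supplying those two enzymes together after the azoles have formed leaves it 18 Da heavy.

Her tube held every enzyme from the beginning, so ring closure was available throughout, and that arrangement gives the natural compound. The match to the authentic sample supports the ordinary reading. She should go ahead with purification.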